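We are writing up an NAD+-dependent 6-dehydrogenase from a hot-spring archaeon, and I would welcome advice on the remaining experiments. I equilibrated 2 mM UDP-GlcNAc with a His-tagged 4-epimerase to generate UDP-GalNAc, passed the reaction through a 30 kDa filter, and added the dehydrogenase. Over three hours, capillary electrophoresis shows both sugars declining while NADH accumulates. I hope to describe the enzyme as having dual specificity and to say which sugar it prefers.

Your claim depends chiefly on whether that filtrate still epimerises. If it does, a dehydrogenase that oxidises only one sugar would consume both and make NADH throughout. I would proceed in this order.

1. Add another 2 mM UDP-GlcNAc to filtrate without dehydrogenase, and run samples across three hours. Growth of the UDP-GalNAc peak exposes remaining activity. Plain filtrate would hold its equilibrium ratio regardless. Do not rely on the cutoff: activity can survive filtration, although this has been inferred in only one system and its frequency is unknown. Very little is needed, because the half-life of a non-substrate below saturation can approach 0.69/((kcat/Km) × [epimerase]). Nanomolar amounts of an efficient epimerase could matter within your assay.

2. If the peak grows, pass the mixture over nickel resin, confirm sugar recovery and repeat step 1. Then compare dehydrogenase reactions with and without added epimerase. A sugar lost more quickly after the addition is probably being converted into the real substrate.

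3. Follow the uronic acid products from the earliest minutes and identify them with standards or NMR. Oxidation at carbon 6 leaves the difference at carbon 4 intact, so dual specificity predicts two products. They have identical masses and might comigrate. One confirmed product, or one that keeps increasing after its apparent precursor is spent, suggests replenishment.

4. Give the dehydrogenase stock UDP-GlcNAc alone, and pure UDP-GalNAc alone. Look for the corresponding product in each, and for any appearance of the other epimer, which would reveal interconversion from another source.

5. Check for about two NADH per sugar oxidised, with one product formed. Use a dehydrogenase-free incubation to correct for breakdown, particularly if you assay hot.

Claim dual specificity if each sugar gives its own product with interconversion excluded, and measure preference from kinetics on the separate sugars. For now, write that at least one is oxidised, and extract no specificity constants from the existing curves.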